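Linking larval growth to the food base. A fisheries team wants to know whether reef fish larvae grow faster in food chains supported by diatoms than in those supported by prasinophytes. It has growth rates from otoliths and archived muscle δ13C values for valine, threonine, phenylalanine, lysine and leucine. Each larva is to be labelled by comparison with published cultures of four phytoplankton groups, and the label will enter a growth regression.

The regression can be no better than its labels, and these labels depend on isoleucine, which the archive omits. Without it, diatom and prasinophyte cultures tend to overlap, although omitting lysine instead leaves the four groups distinct. Software will still label every larva, and largely arbitrary labels can make a real growth difference disappear.

Test the panel before modelling growth, since the overlap is documented for only one library. Express each culture's values as deviations from its own mean across all six amino acids, drop one redundant column, and cross-validate a linear discriminant classifier. Repeat from the raw values with the archive's five. Read the diatom and prasinophyte cells of both confusion matrices, because overall accuracy can stay respectable while that pair fails.

If it fails, measure isoleucine in stored muscle and centre larvae and cultures over the same six. Pooling the two sources would remove the very predictor of interest. Where no tissue remains, relate growth to individual centred amino acids and state that the comparison between algae is unresolved.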